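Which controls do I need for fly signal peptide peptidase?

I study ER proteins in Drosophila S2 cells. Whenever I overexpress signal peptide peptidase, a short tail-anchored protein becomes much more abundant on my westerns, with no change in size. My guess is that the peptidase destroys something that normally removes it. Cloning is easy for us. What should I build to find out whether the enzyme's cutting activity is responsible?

The standard control is to mutate a catalytic aspartate, but that can remove two functions at once. The same residue may help hold your intact protein and shield it from degradation. Changing the other aspartate carries the identical ambiguity.

Build both anyway, then add several substitutions in the conserved PAL motif, which leave the aspartates in place. Keep one that expresses and localizes normally but fails to process a known substrate. Validate it in S2 cells, since this reasoning rests on one protease and partner and may not carry over to flies.

Across replicate westerns, divide each mutant's gain over empty vector by the wild-type gain, and attach an error estimate. Also pull down your tail-anchored protein and measure the peptidase recovered per unit of bait.

If the PAL mutant scores close to one, cutting is dispensable. If the aspartate mutants also lose both gain and binding, protection at the active site is the likely explanation. Your guess gains support when every inactive version still binds but gives no increase. If they all stop binding as well, you cannot tell.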